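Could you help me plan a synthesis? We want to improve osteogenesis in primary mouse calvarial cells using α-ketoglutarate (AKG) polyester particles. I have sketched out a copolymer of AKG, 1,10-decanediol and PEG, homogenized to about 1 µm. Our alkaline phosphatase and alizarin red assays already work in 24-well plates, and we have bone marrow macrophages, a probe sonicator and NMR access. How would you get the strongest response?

Replace the decanediol with 1,8-octanediol first. Your cells will swallow the particles and be exposed to the diol, so their tolerance outweighs any gain from slow degradation. Decanediol particles tend to block differentiation and worsen macrophage inflammation, and PEG only eases that block. Octanediol particles encourage differentiation.

1. Combine equal masses of AKG, octanediol and 6 kDa PEG. Stir without catalyst for 36 hours under vacuum at 120 °C.
2. Precipitate from methanol into water. Quantify PEG from the proton NMR peak near 3.65 ppm, aiming for about 13% by weight. Too much makes the product water-soluble.
3. Dissolve 50 mg in 1 mL of dichloromethane, add it to 10 mL of 2% polyvinyl alcohol, and probe sonicate for two minutes. Expect particles roughly tenfold smaller than planned, and more active.
4. Titrate around 20–30 µg per well. Both assays should outperform untreated, free-octanediol and size-matched PLGA controls, which matter because the supporting evidence is narrow.
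5. Expose your macrophages with and without lipopolysaccharide. Expect little cytokine change, and do not count on an anti-inflammatory benefit.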